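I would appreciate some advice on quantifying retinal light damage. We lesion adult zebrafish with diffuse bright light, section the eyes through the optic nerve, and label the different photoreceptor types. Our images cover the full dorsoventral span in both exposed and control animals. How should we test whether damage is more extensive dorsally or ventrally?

Define the halves by tracing the entire retinal arc and splitting it at half its length. The nerve is a misleading divider because it lies ventral to that point. Using it assigns the central damage band to dorsal retina and can flip the conclusion for rods.

Locate the lesion edges for each photoreceptor type, applying one threshold relative to controls for graded rod loss. Measure the lesion length falling on either side of the midpoint, and divide each by the half-arc length. Make paired comparisons within animals, one type at a time, since their directions can differ.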